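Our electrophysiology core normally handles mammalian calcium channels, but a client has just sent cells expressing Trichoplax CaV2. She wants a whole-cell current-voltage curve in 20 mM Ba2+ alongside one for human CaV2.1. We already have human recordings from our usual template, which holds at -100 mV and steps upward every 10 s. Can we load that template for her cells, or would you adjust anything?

Adjust it, chiefly by placing a 50 ms prepulse to -200 mV before each depolarization. Unlike the human channel, Trichoplax CaV2 passes progressively less Ba2+ current when pulsed repeatedly. Your template would understate the top of the voltage range and could misrepresent the difference between species. Slowing down is insufficient, because the loss continues even at 60 s intervals.

Have every sweep record briefly at -100 mV, deliver the prepulse, and move straight into a test step between -50 and +80 mV. Try 200 ms to let the current peak. Then allow 30 s at -100 mV, reducing that only if responses remain reproducible. Record the human channel again with this template so that the comparison is matched, although the prepulse should not alter its currents.

These settings are effective but not proven optimal. For quality control, track peak size over repeated +10 mV steps with the prepulse on and off, and watch for leak from stressed seals. With it on, the Trichoplax responses should hold steady. If they still fall, investigate other causes before delivering the curves.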